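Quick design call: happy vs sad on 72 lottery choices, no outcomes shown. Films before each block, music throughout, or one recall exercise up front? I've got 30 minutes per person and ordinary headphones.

I'd use films, with mood varied between participants and three blocks of 24 choices, putting the lotteries that test your hypothesis in block one. Induced moods fade within minutes, and without feedback, fresh clips can restore the ratings while the effect on choices still shrinks. How much is uncertain, but spreading key trials evenly could double or triple the sample you need.

1. Allow six minutes for consent, instructions, practice and baseline ratings. Finishing the instructions first avoids wasting the mood on them.
2. Show a three to four minute clip before block one and different two-minute clips before the others, since repeats lose their force.
3. Give each block about three minutes, with any overflow of key lotteries opening block two and secondary ones last. If all 72 matter equally, counterbalance them across blocks. Preregister block one as the primary test, and plot the group difference in choices by block.
4. Take quick happiness, sadness and arousal ratings after the first clip and after each block, with a filler item or two to disguise the aim.
5. Finish with a cheerful clip, the debrief and payment for one randomly drawn choice.

That comes to about 28 minutes. Pilot the clips on around ten people per condition, checking that the mood gap survives to the end of a block. Happy is usually the harder mood to induce, because people arrive fairly cheerful.

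If the gap fades, add quiet, mood-matched instrumental music during the choices, for which ordinary headphones are fine. Music alone is better if you need an uninterrupted task, though tempo can affect arousal and response speed. I'd choose recall only if personal relevance matters, with a one-minute top-up before later blocks and the key lotteries still first.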